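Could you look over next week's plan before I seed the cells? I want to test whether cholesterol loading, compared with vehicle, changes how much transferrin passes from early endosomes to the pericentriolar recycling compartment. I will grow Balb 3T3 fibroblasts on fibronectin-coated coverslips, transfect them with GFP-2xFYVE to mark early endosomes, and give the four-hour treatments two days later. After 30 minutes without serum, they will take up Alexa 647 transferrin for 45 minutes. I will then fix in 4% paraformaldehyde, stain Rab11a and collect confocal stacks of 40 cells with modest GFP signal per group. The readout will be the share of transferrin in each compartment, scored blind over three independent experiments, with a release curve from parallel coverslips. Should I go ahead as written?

The main question is whether anything besides cholesterol could alter the step being measured.

Fibronectin and the brief serum withdrawal are shared by both groups and are unlikely to block sorting. A 45-minute uptake approaches steady state, so it reports distribution more than transfer rate, but the release curve helps distinguish slower arrival from slower exit. Blind scoring and three repeats are sound, provided the experiment is the unit of analysis.

GFP-2xFYVE is harder to clear. It binds PI3P, the lipid that recruits EEA1 and the sorting nexins involved in moving cargo out of early endosomes. Over two days of expression, it could compete with those proteins and hold transferrin upstream of the recycling compartment. Choosing modest expressers reduces that risk without showing that it is absent. Having the probe in both groups does not settle it either, since a partly blocked pathway could mask or exaggerate a cholesterol effect. A release curve that includes untransfected cells could miss the problem. Because the cells are fixed and immunostained anyway, a live marker offers little in return.

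The vehicle is unspecified. If cholesterol is delivered on methyl-beta-cyclodextrin, four hours with the empty carrier could extract cholesterol, turning the comparison into loading versus depletion.

Go ahead with one substitution: omit the transfection and stain endogenous EEA1 alongside Rab11a, using antibodies from different host species. As precautions, include a medium-only group if the vehicle is cyclodextrin, and permeabilize with Triton X-100, because saponin acts through cholesterol and could stain the groups unequally.

Transferrin should appear in both compartments, with a prominent pericentriolar pool in controls. Confidence is high that this version will be easier to interpret, although the probe might have proved harmless and the direction of any cholesterol effect remains open.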